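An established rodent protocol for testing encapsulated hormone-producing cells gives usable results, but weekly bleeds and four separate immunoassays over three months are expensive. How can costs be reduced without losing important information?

The biggest saving is to assay fewer time points while banking enough serum to fill gaps later. I would measure the main graft hormone at baseline and weeks 1, 2, 4, 6, 8, 10 and 12, and the other three only at baseline, week 4 and termination. That cuts 52 measurements per animal to 17 while still capturing onset, plateau and decline.

Test this on your existing data first. Remove the time points you would skip and see whether group differences, area under the curve and estimated time of failure change enough to matter. The same exercise will show whether any assay merely tracks another and could become terminal only. Keep the relevant feedback hormone, such as FSH for an ovarian graft, because it shows whether the host is responding. For ovarian cells in calcium alginate, keep estradiol weekly and save on the other three, since it may fall from around day 40 to 60 while progesterone, FSH and LH hold steady. This varies between labs, so check your own late trend.

If assays dominate the cost, continue weekly bleeds and freeze single-use aliquots at −80°C. Decide beforehand what triggers testing the stored samples, such as a 30 to 50% fall from plateau, and keep those extra results out of the primary comparison. If technician time dominates and you don't need weekly estradiol, bleed every two weeks after the first month. Cheap measures can cover the gaps, including body weight and, depending on the graft, vaginal cytology or blood glucose. Target organ weights and graft histology add considerable information at the end.

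Run full plates from one kit lot, keeping each animal's samples together, balancing groups across plates and including a pooled serum control. Single wells are reasonable for secondary hormones if your duplicates consistently have a CV below about 10%, but retain duplicates for the primary outcome and values near the detection limit. It is also worth getting a core laboratory quote. Multiplexing can pay for three or more protein hormones, although steroids usually need separate assays.

I would keep the group sizes and controls, and avoid pooling animals, since pooling hides individual graft failures. Return to weekly measurements when testing a new formulation whose failure time is the main question.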